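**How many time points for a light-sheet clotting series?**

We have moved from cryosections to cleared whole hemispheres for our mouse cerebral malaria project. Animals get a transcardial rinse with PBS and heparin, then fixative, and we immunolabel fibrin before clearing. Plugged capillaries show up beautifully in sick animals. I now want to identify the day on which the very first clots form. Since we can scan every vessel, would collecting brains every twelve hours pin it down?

**Accepted answer**

Closer sampling and a larger imaged volume are the natural things to try, but neither recovers material that left during the rinse. Early coagula are mobile and short-lived, heparin suppresses clotting, and flushing probably carries off whatever is loose. You would get a precise date for firm deposition, possibly days after onset. Rinsed controls would not expose the problem.

Spend those extra animals on observation with the blood still in place:

1. Inject 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours before imaging. Use no heparin.
2. Mark plasma with 2% Evans blue, 4 mL/kg intraperitoneally.
3. Under anaesthesia, take thinned-skull two-photon stacks at four to six sites, plus 15–45-minute movies.
4. Compare moving and stationary aggregates per mouse against uninfected animals, starting early in infection.

Two-photon imaging only reaches the outer cortex, and the evidence for washout is indirect. Check by running the filmed brains through your clearing pipeline. If coagula appear only in the movies, the pipeline misses that stage. Keep the light sheet for mapping lodged thrombi.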